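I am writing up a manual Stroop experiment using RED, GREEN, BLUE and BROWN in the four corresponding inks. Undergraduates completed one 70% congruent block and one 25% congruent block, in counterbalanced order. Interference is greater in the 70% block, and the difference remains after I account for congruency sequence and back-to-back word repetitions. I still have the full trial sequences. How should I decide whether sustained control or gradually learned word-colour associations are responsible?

You may need neither explanation. Seeing BROWN reinstates the keypress from the last BROWN, even with other words in between, and your covariates look back only one trial. In your 70% block, that keypress is right on about 70% of congruent trials and 10% of incongruent ones. In the other block, both figures are 25%.

Before cleaning the data, trace every word to its latest occurrence within participant and block. Score `match` as +0.5 when that response is the one now required, and −0.5 when it is not. Then remove first occurrences and trials with errors on the current, previous or traced trial. If block position moderates the interaction, examine first blocks separately.

Fit a multilevel model with `cong * block_type`, and compare adding `cong * prev_cong` with adding `match` on the same rows. Reports from different groups conflict, so check whether the interaction drops by roughly 0.6 times your matching benefit.

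If nothing remains, report that retrieval of the latest episode suffices. If something does, these data cannot decide between your two accounts.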